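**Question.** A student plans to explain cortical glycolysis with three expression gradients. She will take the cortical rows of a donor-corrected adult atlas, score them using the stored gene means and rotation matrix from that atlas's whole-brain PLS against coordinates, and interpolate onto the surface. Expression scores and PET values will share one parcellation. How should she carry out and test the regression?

**Model answer.** Mismatched spatial units are a common worry, but here both maps use the same parcels.

Keeping only a uniform subset of the data can be costly if directions are then estimated from it. Cortex-only PLS tends to explain glycolysis less well, probably because it lacks the contrasts between structures that reveal brain-wide axes.

That loss requires a fit to the subset, and she performs none. Her means and rotation already come from the whole brain. In T = XR, each sample's scores depend only on its own centered row, so dropping other rows changes nothing.

She should proceed with the cortical rows, since scoring and projection are the right stage for that restriction. After averaging within parcels, she fits glycolysis = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, assesses R² with spin tests, and compares it with a coordinates-only baseline.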